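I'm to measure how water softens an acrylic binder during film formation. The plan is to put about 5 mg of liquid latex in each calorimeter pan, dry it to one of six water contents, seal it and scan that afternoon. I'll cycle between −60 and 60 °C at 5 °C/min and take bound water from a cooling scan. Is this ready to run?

Sealing and scanning on the same day gives me pause. Any slow process, scored early, can pass for one that never happens. With a dried latex film and water added in the pan, a prompt scan understates bound water and can miss the freezing bound fraction entirely, probably because the water hasn't had time to get in. Such films need about a week of immersion.

But that problem requires water that starts outside a dry solid. Mine starts all around the particles, and I am taking it away. There is no entry to wait for. A soaked film would also answer the wrong question, since water entering a finished coating is distributed differently from water leaving a drying one.

So it's ready. I'll dry each pan to its target, seal it and scan as planned.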